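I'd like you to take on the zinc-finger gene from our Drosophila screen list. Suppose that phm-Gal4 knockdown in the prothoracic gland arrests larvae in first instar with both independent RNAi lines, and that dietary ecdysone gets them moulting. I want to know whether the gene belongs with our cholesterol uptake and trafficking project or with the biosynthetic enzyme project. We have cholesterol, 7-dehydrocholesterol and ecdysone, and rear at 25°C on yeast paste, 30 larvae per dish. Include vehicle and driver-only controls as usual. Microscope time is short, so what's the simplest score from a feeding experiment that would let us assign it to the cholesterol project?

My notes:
Ecdysone rescue places the defect in hormone supply, and two independent lines make an off-target effect unlikely. The remaining question is whether the gland lacks accessible cholesterol or cannot convert it. Extra dietary cholesterol can overcome poor uptake or trafficking, but should not bypass a missing enzyme. Rescue by 7-dehydrocholesterol alone would point to the Neverland step, while rescue by both sterols would fit a supply defect, so that compound cannot make the assignment by itself.

Could the food blur the comparison? Yeast provides mainly ergosterol and related sterols, but the arrest already occurs on that background, and the vehicle dishes share it. Could cholesterol simply improve growth? Driver-only larvae will show any general effect, and a modest nutritional benefit would hardly release a first instar arrest.

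The choice of endpoint matters more. Moulting is an all-or-none response to enough hormone, and RNAi leaves some activity behind. If the zinc-finger protein regulates an enzyme, extra substrate might push a weakened pathway just far enough for one moult. Scoring escape from first instar would count that the same as full rescue, and would require looking at mouth hooks or spiracles. Reaching pupariation requires two moults and then a substantial further pulse, which a marginal boost is much less likely to support. Puparia can also be counted by eye. The stricter endpoint might miss a severe trafficking defect, but that only weakens a negative result, and I have been asked what would justify a positive assignment.

I will score the fraction of each 30 larvae that pupariate on cholesterol versus vehicle, counting until about day twelve to allow for delay. If both RNAi lines give substantial pupariation on cholesterol while their vehicle dishes stay arrested, the gene goes to the cholesterol project. I would be fairly confident in that as a project assignment, without claiming a mechanism. Failure on cholesterol would not by itself make it an enzyme project gene. No microscope staging is needed for this decision.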